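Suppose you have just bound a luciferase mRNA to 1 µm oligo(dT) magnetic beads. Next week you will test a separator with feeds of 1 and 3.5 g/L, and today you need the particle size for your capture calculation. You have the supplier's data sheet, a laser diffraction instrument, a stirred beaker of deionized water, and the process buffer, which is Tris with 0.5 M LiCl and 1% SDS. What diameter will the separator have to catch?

Most of you would measure in water, reasoning that charged beads repel best without salt. For these beads, that predicts the wrong order. In water they can grow into clusters of roughly 3 to 6 µm within minutes, even with vigorous stirring, and higher concentrations give larger clusters. In the salty detergent buffer, expect about 1.1 µm. Clusters are easier to catch, so water would flatter your separator.

Your first and most important step, then, is to put the loaded beads in the process buffer and design for single beads. Don't substitute plain carboxyl beads, which stay single in water and would hide this behavior.

Second, reset the suspension with a sonication probe before every run. Use one minute at about 50 kW/m³ for 0.4 L. Calibrate by warming water with the probe: power per volume equals density times specific heat capacity times the rate of temperature rise. You want about 0.7 °C per minute.

Third, measure immediately and every five minutes while stirring, and confirm under the microscope. Start at 3.5 g/L, where any growth will be fastest.

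Fourth, keep sizing the feed during separation. Clustering lowers turbidity and improves capture, and both distort your breakthrough curve. If size drifts, sonicate again or model the measured distribution.

Fifth, redisperse when you return next week. Refrigerated beads clump even in this buffer, and freezing and drying also cause clumping. Freeze-dried beads may need ten seconds at about 1,350 kW/m³ in 15 mL.

Finally, check binding capacity and RNA integrity. Capacity should survive the mild treatment, but its survival after stronger sonication or drying is unknown, as is the condition of the bound RNA.

We think RNA links the beads and SDS keeps them apart, but the evidence is narrow. Unloaded oligo(dT) beads and detergent-free buffer would let you test that explanation. Check lysates separately, along with dilute wash and elution buffers, which may act more like water.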